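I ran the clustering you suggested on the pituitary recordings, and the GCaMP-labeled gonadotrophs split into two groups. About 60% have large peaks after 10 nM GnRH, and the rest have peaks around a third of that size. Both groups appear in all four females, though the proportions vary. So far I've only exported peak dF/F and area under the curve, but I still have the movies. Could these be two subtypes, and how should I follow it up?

They could be, but peak size alone is weak evidence. Clustering will split even a continuous distribution, and peak and area largely measure the same thing. My first suspicion would be differences in baseline fluorescence or sensor expression, followed by graded GnRH sensitivity within one population. Even a Rosa26 reporter can label unevenly, and dF/F only cancels expression when resting GCaMP is much brighter than the cell's autofluorescence, which stays in the baseline after background subtraction.

Start with the movies. Subtract local background, then plot peak dF/F against resting brightness at identical settings, and check whether the histogram has two modes within each animal. Small peaks in dim, noisy cells with normal rise times and half-widths suggest weak expression, while very bright cells may have high resting calcium or enough GCaMP to buffer the response. Map the groups back onto the images too, because a split by depth, field or distance from the inflow suggests optics or drug access.

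Next, look at the full traces and extract latency, oscillation frequency and the ratio of plateau to peak. Gonadotrophs typically shift from oscillations at lower GnRH concentrations to a spike and plateau at higher ones, so slow sampling could make oscillating cells look small. Differences in timing that are independent of brightness would be much more persuasive than amplitude, although they could still reflect sensitivity.

The most useful new experiment is a dose series in the same cells. Try 0.1, 1, 10 and 100 nM in pulses of about 30 seconds, with 10 to 15 minute washes, repeating 10 nM to see whether cells keep their group. Finish with ionomycin. If the gap disappears after dividing each rise by the ionomycin rise, it was probably a measurement effect. If the groups converge at high GnRH, they differ in sensitivity, whereas a stable normalized gap at saturation makes distinct populations more plausible.

Record estrous stage, since it changes GnRH responsiveness and could explain the varying proportions, and treat each female as one replicate. Afterward, stain the imaged fields for LHβ and FSHβ, which also checks that the weak responders really are gonadotrophs. Add anti-GFP, since brightness alone doesn't prove an expression difference. Until the split tracks an independent marker, I'd call them high and low responders. If it follows brightness, report them separately as high and low basal fluorescence cells, without reading smaller peaks as less calcium.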